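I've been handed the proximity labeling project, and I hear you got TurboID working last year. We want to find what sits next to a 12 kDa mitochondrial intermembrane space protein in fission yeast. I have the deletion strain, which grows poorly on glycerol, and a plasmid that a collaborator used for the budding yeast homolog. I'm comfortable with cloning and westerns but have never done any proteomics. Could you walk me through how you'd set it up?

First establish that the fusion works, because TurboID is 35 kDa and could block your protein's import or function. Sequence the collaborator's plasmid and reuse just the TurboID, fused C-terminally to your gene with a flexible linker, epitope and native promoter. Check for glycerol rescue and protease protection in mitochondria but not mitoplasts. If either fails, try the other end or the smaller ultraID.

For comparison, target TurboID alone to the intermembrane space at similar levels, and include an untagged strain. Try 50 µM biotin for 30 minutes to three hours, choosing the shortest time that gives a clear streptavidin blot.

Then grow triplicates, isolate crude mitochondria to reduce background, lyse with SDS and capture on streptavidin beads. Meet your proteomics facility beforehand to agree on washes, on-bead digestion and label-free quantification.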